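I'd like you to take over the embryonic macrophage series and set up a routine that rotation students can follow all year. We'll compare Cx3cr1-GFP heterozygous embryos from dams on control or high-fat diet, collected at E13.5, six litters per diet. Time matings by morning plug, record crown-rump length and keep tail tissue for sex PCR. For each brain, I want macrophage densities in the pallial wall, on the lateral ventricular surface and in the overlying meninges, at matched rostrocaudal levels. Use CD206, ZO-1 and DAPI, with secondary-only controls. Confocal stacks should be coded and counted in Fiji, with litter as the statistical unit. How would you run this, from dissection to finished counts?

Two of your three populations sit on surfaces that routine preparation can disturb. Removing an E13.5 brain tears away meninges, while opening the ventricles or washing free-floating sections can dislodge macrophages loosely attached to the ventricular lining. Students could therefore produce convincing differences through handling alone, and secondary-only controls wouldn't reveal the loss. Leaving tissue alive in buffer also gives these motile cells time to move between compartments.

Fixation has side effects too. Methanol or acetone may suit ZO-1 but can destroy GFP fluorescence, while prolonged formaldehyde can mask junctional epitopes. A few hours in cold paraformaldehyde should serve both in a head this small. Prompt fixation also stops migration, and GFP will identify cells whose CD206 varies.

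Does fixation actually secure a cell that has tissue on only one side? Any section exposes the ventricular lining to every later solution. Mounting cryosections on slides looks like the answer, and principles alone cannot say whether it is enough. Experimental testing of this preparation indicates that it is not: surface macrophages detach and gather on the glass, so density reads low and attached cells appear to float. Identical processing would not make that safe, since you could be comparing how well cells survive handling. Sealing the cut slice in agarose keeps density near that seen in living embryos, although the evidence comes from few animals.

I would fix heads intact to retain the meninges, embed them in agarose and cut 500 µm vibratome slices. Re-embed each slice straight away in low-melting agarose and stain through the gel, allowing one to three days for antibodies. Before students start, image a few slices before and after staining to confirm that GFP cells stay put and labelling is even. Count coded stacks at matched levels away from cut faces, per pallial volume and per ventricular or meningeal area, then average within litters.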